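Can two equal things reliably get unequal scores? In ion-conductance microscopy, a pipette measures height while hovering at a distance that depends on surface charge. Of two equally thick films on the same support, the weakly charged one can therefore look taller.

Two equally curious people can also differ on a test that counts choices of the less rewarding option as exploration. After the payoffs switch, the one with stronger habits keeps returning to the old winner and scores higher. Both measures respond to something besides their target.

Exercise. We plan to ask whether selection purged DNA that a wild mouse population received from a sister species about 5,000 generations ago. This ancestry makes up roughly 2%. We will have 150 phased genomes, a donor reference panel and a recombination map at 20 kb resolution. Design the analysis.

Solution. Two regions with equal donor ancestry may also score unequally. Recombination sets tract length, which affects calling much as charge affects height or habit affects exploration. Low-recombination regions should be easier to call, so the positive correlation expected from purging could weaken or reverse, making harmful DNA look beneficial.

In mice this remains a suspicion. Neanderthal maps, however, agree weakly between callers at tens to hundreds of kilobases and well only above several megabases. Their fine-scale correlation can turn negative with the caller and threshold, probably for this reason. So infer mouse ancestry with several callers, keeping posterior means and thresholded calls. Interpolate onto an even grid and apply a maximal overlap Haar wavelet transform. Find the mice's own scale of agreement, then test against recombination there, jackknifing over chromosomes. Infer purging only from positive correlations that hold across callers and thresholds.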